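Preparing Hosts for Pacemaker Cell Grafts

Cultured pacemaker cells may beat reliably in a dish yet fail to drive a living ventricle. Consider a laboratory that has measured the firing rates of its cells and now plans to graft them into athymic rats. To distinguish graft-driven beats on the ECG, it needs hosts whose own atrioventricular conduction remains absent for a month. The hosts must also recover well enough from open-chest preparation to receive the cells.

Rest a polished, blunt electrode about 0.8 mm across on the heart's surface, between the aorta and the fat pad beside its root. Keeping off the aortic wall, coagulate for 3 seconds at 25 W. This reaches the node without an embedded needle, which tends to bond to tissue and cause lethal bleeding when extracted. Width matters because a 2 mm electrode usually causes fatal aortic injury. Findings differ among laboratories and may not transfer between strains, so confirm survival and sustained block in a few ungrafted hosts first.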